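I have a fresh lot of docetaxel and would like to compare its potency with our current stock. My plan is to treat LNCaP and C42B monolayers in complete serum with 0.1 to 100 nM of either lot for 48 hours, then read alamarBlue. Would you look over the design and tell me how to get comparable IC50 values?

Your readout suits the job. AlamarBlue does overstate cell number when androgen-deprived monolayers of these lines receive abiraterone acetate, or when LNCaP cells in those conditions receive enzalutamide. That calls for measuring DNA instead. You are giving only docetaxel in complete serum, where fluorescence and DNA fall together, so you can follow the standard procedure.

Seed at a density that keeps vehicle wells subconfluent and within the assay's linear range. Put both lots on the same plate, with at least three wells per concentration, equal solvent throughout and medium-only blanks. At 48 hours, add alamarBlue to a tenth of the final volume, incubate all wells for the same time and read at about 560 nm excitation and 590 nm emission.

Calculate percent of control as 100 × (treated − blank)/(vehicle − blank). Fit a four-parameter logistic curve for each lot and line, and repeat on three separate days. Use the alamarBlue IC50 values as planned, and accept the new lot if they agree within your normal run-to-run variation.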